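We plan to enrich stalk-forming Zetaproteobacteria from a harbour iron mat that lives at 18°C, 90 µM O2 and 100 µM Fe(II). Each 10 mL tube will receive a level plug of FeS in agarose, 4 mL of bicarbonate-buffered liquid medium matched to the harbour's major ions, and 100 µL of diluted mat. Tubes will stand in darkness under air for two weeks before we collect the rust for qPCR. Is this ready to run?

Salt stress is the usual concern with a marine inoculum, but your medium already matches the harbour.

My comment is that these cells make a heavy solid in an unstirred liquid whose chemistry varies with depth. Anything attached to a sinking product goes down with it, and must then live on whatever the bottom offers, however good the water above may be.

Stalks may cling to the glass, but any rust that sinks will land on FeS, where oxygen is nearly zero. That is probably why freshwater Gallionellaceae enrich less well over flat plugs than in tubes with an FeS-free landing place. For marine cells this is only a suspicion, but it would lower your yield and could make a cultivable population seem uncultivable. Give the rust a shelf beside the plug, and match the field there.

1. Set 1–2 mL of your medium with 0.5% agarose in each tube for 30 minutes.
2. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL on one side at 45°, leaving some base exposed.
3. Add 4 mL of liquid, keeping the air headspace.
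4. Follow O2 and Fe(II) at the shelf in sterile tubes for two weeks. If they miss the harbour values, try changing plug size or liquid depth.
5. Inoculate both designs and compare the Zetaproteobacteria share of 16S copies, which should be higher with the shelf if the suspicion holds.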